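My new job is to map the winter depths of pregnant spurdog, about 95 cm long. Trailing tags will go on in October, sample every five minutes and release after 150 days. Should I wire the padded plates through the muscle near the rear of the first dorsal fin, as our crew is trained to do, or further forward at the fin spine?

With the rearward site, only flesh resists a continual pull, and thin fixings can wander through flesh. Losing a tag that way takes time, however. In spurdog the wires can work free, probably from drag, at around six or seven months. For a year's deployment I'd therefore put the front wire through the cartilage at the spine's base.

My tags let go at five months, and the muscle placement serves for that long in females of this size. Moving forward would mean learning a new needle path for retention I don't need. I'll use the crew's usual site.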